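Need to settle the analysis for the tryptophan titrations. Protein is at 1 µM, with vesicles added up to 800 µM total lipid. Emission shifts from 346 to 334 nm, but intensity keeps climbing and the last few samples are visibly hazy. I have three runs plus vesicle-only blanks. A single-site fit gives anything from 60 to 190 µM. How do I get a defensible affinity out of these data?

Correct for scattering, then fit an apparent partition constant. The blue shift supports binding, but haze adds background and attenuates fluorescence, and blanks only fix the background.

1. Subtract the matched blank from each spectrum and correct for dilution.
2. Titrate the same vesicles into free tryptophan under identical settings. Multiply each protein reading by the blank-subtracted tryptophan signal without lipid divided by that with lipid.
3. Use intensity at a fixed wavelength, around 330 nm. Peak position isn't linear in fraction bound.
4. Exclude hazy points using one turbidity cutoff for all runs. If protein samples are cloudier than their blanks, suspect vesicle aggregation, which this correction won't fix.
5. Fit F/F0 = 1 + A × L/(K + L), where A is the maximal fractional increase and L is lipid concentration. Report the mean and SD of K across runs, stating whether L is total or outer-leaflet lipid.

Check that K survives dropping the highest remaining points. If it drifts or there's no approach to a plateau, report only a lower bound on K.

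In that case, repeat with freshly extruded 50 to 100 nm vesicles, a short-path cuvette and crossed polarisers, aiming for lipid at five times K. If haze persists, measure binding by flotation.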